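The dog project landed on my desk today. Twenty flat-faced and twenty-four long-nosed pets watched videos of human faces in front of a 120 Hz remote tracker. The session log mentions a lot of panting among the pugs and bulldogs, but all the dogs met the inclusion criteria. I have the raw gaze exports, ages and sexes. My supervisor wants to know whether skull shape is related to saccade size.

Panting moves the head, so I wonder whether the tracker lost the flat-faced dogs more often. Meeting the inclusion criteria would not make the groups equal. Short dropouts can break large saccades into small ones, and a plain group comparison would read that as biology. Removing the worst dogs could still leave an imbalance.

I will work out each dog's percentage of invalid samples during the videos, run a rank-sum test between groups, and graph mean amplitude against that percentage. Then comes the comparison that decides things: `amplitude ~ skull_group + age + sex` against the same model plus a continuous `percent_invalid` slope.

It is tempting to leave loss out because panting comes with the breed. But if panting spoils the trace, the resulting small saccades tell me nothing about the eyes, so the term stays.

I will tabulate both group coefficients and the slope with confidence intervals, noting whether the estimate shrinks or merely becomes less precise. If the difference fades, or the groups share no range of loss, my answer is that these recordings cannot disentangle skull shape from trackability.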